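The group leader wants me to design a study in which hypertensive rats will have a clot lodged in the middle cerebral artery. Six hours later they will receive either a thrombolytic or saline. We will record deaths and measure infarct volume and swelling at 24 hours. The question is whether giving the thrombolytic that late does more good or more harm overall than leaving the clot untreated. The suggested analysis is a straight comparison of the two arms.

My first thought is that the arms will differ in blood flow as well as in drug, since saline animals generally stay occluded. In male hypertensive rats with a snare, reopening at 6 hours can give 24-hour infarcts about 1.5 times the permanent volume. Labs disagree on that, and it would need checking in our clot model. If I had to decide whether the molecule itself was toxic, I could mistake harm from reflow for toxicity, and I would want controls reopened at the same time.

But I am being asked about the overall consequence of treating. Opening the artery is what the treatment does, so any harm from reflow belongs in the answer. Reopening the controls would subtract part of the very effect we want. Occluded saline rats are the right comparison.

These are the steps I need.

1. Choose the smallest volume difference that matters, and take the SD from our clot model. About 16 × (SD / difference)² + 1 rats per arm gives 80 percent power at a two-sided 5 percent level, before losses.
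2. Verify occlusion, then randomize to thrombolytic or saline at 6 hours.
3. Match anesthesia and feeding, and measure glucose before the infusion.
4. Record whether flow returns, but keep each rat in its assigned arm, because failure to dissolve the clot is also an outcome of treating.
5. Report deaths by arm, so that losing the worst strokes cannot pass for benefit.
6. At 24 hours after occlusion, have a blinded reader sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness.
7. Give swelling separately as the contralateral to ipsilateral hemisphere ratio.

I'll go ahead with the two arms as suggested, and report the difference as the net effect of late thrombolysis at 24 hours.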